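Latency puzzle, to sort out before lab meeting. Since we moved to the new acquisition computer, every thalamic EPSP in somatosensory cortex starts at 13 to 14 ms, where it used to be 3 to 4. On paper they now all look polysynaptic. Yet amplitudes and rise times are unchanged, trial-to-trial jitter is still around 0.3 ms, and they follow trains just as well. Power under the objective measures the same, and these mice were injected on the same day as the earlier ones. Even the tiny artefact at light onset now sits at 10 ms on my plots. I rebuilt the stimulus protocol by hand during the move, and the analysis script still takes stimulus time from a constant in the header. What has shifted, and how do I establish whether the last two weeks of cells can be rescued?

Your time zero has almost certainly shifted by 10 ms. The artefact marks when the light really comes on, so EPSPs at 13 to 14 ms still have a latency of 3 to 4 ms. Most likely the rebuilt protocol starts the pulse 10 ms later than the header constant says.

Compare the old and new protocols for an extra delay or longer baseline. If they match, check the sampling rate the script assumes and any output delay. Then record a photodiode under the objective alongside the light command, using the current protocol unchanged, to confirm the true onset.

The cells should all be recoverable. For each one, average the sweeps, find the artefact and measure latency from it, treating a few old cells identically. Check that the offset is constant across days and protocols. Your 0.3 ms jitter already argues that it is stable within recordings. Where the artefact is too small to see, use the photodiode offset for that protocol. Rerun the analysis, since baseline and peak windows may also be misplaced, and leave the raw files untouched.

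From now on, record the light command on a spare channel and have the script read onset from that. For lab meeting, overlay old and new EPSPs aligned to the artefact.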